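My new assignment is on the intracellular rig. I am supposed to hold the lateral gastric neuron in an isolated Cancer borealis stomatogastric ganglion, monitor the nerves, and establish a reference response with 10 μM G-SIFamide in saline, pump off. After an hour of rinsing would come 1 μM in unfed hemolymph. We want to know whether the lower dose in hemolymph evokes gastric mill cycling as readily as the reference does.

Keeping one cell throughout is tempting, but the reference would spoil the test. Static 10 μM peptide would cut my later chance of getting the rhythm about tenfold, making hemolymph look ineffective. The pyloric speedup would still be there, falsely reassuring me.

I also need those nerve channels for scoring: extended inferior cardiac bursts and pyloric gaps, coordinated with my impaled cell and the anterior median and dorsal gastric neurons.

The reference therefore gets its own ganglia. I'll assign preparations randomly to reference or hemolymph and give each only that one strong dose.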